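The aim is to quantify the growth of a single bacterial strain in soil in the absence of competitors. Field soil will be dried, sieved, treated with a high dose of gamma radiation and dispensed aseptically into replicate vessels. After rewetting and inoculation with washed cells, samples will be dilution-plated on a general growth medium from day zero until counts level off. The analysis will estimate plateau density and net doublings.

The radiation dose will not be accepted as proof of sterility. Resistant residents can recover in rewetted soil, adding to the counts while competing with the strain. The following rules will therefore govern the analysis.

1. Each batch must yield no colonies when rewetted, incubated and plated repeatedly, with plates kept for seven days or more. Otherwise, all soil will be autoclaved in its final vessels within a few days of inoculation and retested.
2. Every sampling, including the final one, must include replicate uninoculated vessels matched for moisture, temperature and handling. Blank results will be reported with their detection limit.
3. Each colony type will be identified by strain-specific PCR to estimate f, the fraction of colonies belonging to the inoculant.
4. Plateau density will be fN, where N is the total plateau count per gram of dry soil. Net doublings will be log2(fN/N0), where N0 is the corresponding inoculant count on day zero.

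With blank controls and confirmed identity, totals will stand without further sterilization. Counts lacking both checks will be labeled upper bounds and will not be cited as evidence of growth.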